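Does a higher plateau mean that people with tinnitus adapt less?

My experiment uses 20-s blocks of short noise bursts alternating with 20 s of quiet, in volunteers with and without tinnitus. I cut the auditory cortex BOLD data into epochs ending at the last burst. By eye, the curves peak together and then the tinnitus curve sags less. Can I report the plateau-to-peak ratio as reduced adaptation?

Best answer: You can't tell yet, because your epochs stop too soon. Every burst produces a rise and then an undershoot. The opening peak mostly escapes those negative tails, whereas the plateau sits on a stack of them. Weaker tails would give you the same picture with no adaptation in anyone, and a ratio won't cancel them.

Recut the epochs to include the whole rest, as percent change from −4 to 0 s, and verify that this baseline has recovered. Get each volunteer's peak at 4–6 s, plateau at 12–20 s and post-block dip at 26–30 s. Compare the groups on each.

If the tinnitus dip is shallower, accumulated undershoot could explain your plot. Compare plateaus again among volunteers matched on dip amplitude, and back that up with plateau ~ group + peak + dip. Reduced adaptation is more believable if the difference remains with similar peaks and dips. Judge similarity from confidence intervals, since a nonsignificant test doesn't establish it.

This check rests on limited evidence, and adjusting can hide a real effect, so show the unadjusted comparison too.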